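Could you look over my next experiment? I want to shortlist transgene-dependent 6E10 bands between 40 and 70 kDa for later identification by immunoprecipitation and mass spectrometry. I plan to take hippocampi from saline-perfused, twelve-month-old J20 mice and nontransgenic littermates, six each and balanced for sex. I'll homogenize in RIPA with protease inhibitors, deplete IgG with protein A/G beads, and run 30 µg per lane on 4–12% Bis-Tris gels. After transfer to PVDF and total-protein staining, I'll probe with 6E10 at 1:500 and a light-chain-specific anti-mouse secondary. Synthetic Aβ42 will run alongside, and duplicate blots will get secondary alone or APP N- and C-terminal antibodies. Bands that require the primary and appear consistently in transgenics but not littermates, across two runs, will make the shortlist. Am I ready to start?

A band on this blot marks anywhere the secondary antibody ends up, so I want to know what could put it between 40 and 70 kDa without any transgene product. Mouse IgG heavy chain, near 50 kDa, is the obvious candidate. However, perfusion and depletion remove most of it, the light-chain-specific secondary should largely ignore the remainder, and the secondary-only blot would expose residual signal.

Protein A/G shed from the beads is subtler, because it could migrate in this region and capture the primary, giving a band that passes the secondary-only test. But littermate lysates meet the same beads, so that band should appear in both genotypes and be rejected. The same reasoning covers 6E10 cross-reacting with an ordinary mouse protein, which is plausible at 1:500. Either could obscure a real band, but that would cost a candidate rather than create one.

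Next I consider that 6E10 recognizes its epitope in human APP and some APP fragments as well as in Aβ. J20 mice overexpress APP, so I could see transgene-specific bands with no Aβ oligomers present. Detergent and electrophoresis can also create or disrupt Aβ assemblies. These points would undermine a claim about native oligomers, but the aim here is only to find transgene-dependent bands. An APP fragment is a legitimate candidate, and the terminal antibodies will help flag it. Even a cross-reacting host protein induced by pathology would be something for the mass spectrometry to resolve.

Finally, RIPA will leave much plaque material insoluble, which limits the search to extractable species, but those are what immunoprecipitation can recover anyway. Synthetic Aβ42 shows that detection works if the window is empty, and total-protein staining covers loading and transfer.

I am fairly confident that the risk of a misleading shortlist is low, because the likely artifacts either fail your selection criteria or belong to the identification step. I would go ahead as planned, with band identity left open as you intend.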